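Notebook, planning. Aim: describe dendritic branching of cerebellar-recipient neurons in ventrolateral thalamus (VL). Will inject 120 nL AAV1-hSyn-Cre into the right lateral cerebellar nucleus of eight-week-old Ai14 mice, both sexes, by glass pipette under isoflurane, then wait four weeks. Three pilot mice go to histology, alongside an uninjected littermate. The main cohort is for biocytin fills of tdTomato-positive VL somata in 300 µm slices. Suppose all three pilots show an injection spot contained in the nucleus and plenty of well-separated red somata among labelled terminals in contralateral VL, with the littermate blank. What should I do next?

With that histology in hand, I'd need to decide whether a red soma in VL really marks a cell receiving cerebellar input. AAV1-Cre can cross to postsynaptic neurons, but it also travels retrogradely, and Ai14 will report very little Cre from either route. That would be serious in a reciprocal pathway. VL doesn't project back to the cerebellar nuclei, though, so its neurons have no axons at my injection site to take up virus. Labelling on the left also fits the crossed cerebellar output.

Could Cre have arrived some other way? Spill into neighbouring vestibular or interposed nuclei would muddy the source, but all three spots would be contained, and the thalamus is much too distant for 120 nL to reach by diffusion. A second synaptic jump is improbable because the vector doesn't replicate and only a little crosses the first. Spontaneous reporter recombination wouldn't explain plentiful somata sitting within the terminal field while the littermate stays blank.

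Then there is whether I can use these cells. Cerebellar axons are red too, and their large boutons could obscure targets, but well-separated somata answer that concern, and biocytin can be developed in another colour. Transfer will miss some recipients, which would matter if I treated unlabelled neighbours as lacking input. I'm only describing the positive ones. The real limit is that relay cell dendrites radiate widely enough for a 300 µm slice to cut some of them, and further tracing controls would do nothing about that.

So I'll go on to the main cohort with the same injection and four-week wait, and fill red VL somata as planned. To limit the risk of undercounting branches, I'll aim as deep as I can see to patch and flag cut endings during reconstruction. I feel confident that these would be cerebellar-recipient neurons and that the pilots would have done their job.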